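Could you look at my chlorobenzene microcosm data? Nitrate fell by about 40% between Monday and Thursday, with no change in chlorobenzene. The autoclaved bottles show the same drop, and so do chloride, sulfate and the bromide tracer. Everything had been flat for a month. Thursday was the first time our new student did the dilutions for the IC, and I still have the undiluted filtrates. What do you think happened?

This is almost certainly a dilution error on Thursday. Bromide and chloride should not be consumed, and the autoclaved bottles should be inactive, so an equal drop in everything points to the measurement. Reading 60% of the usual value means the samples were about 1.7 times more dilute than you assumed, as would happen with 60 µL in place of 100 µL. A misset pipette or a misunderstood protocol would do it.

Make fresh dilutions of the saved filtrates and run them alongside Thursday's original vials, a check standard and a Monday sample if you have one. If only the original vials read low, it was the dilution. If those now read normally, or the standard is also low, look at the IC calibration and injection, particularly a partly filled loop or an air bubble.

Use the rerun values in your dataset. Meanwhile, compare nitrate to bromide ratios for the two days, since dilution cancels out. From what you describe they will be unchanged, meaning there is no evidence of activity yet and the bottles can carry on as they are.

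Have the student do a set of the repeats with you, weighing water from the same pipette first (100 µL should weigh 100 mg). That separates a faulty pipette from technique, and catches easy slips such as confusing the plunger stops.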